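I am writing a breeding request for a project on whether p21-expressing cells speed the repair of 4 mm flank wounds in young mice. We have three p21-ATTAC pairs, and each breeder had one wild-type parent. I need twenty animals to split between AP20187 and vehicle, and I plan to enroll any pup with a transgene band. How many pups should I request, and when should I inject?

Request about eighty, since only a quarter will be homozygous. Identify those by genomic qPCR and use them in both groups. A single 2 mg/kg dose can slow healing with two transgene copies yet fail with one, so suspect dosage if heterozygotes show nothing.

Inject shortly before wounding, because stored mRNA yields p21 protein within roughly 90 minutes and the cells contribute most early. Compare closure across days 1–3. Findings differ among labs, so verify killing in your colony by staining for dermal p21 protein at 24 hours.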